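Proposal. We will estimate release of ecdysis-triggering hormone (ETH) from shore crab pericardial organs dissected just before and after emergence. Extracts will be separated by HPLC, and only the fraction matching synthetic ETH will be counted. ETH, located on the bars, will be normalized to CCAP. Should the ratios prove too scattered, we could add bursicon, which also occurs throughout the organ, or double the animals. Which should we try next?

Review. Nonspecific immunoreactivity would be the usual objection, but your HPLC step addresses it.

My concern is that the assay sees only what survives handling. Where the target sits in something easily detached, handling can govern the result. In long migration assays, cells that cross a membrane and then fall off go uncounted, so weaker attachment looks like less movement.

Your detachable material is the bars, and the organs are at their most delicate around the molt. Occasional losses would produce scatter, and more frequent losses after emergence would produce false release. Doubling the animals would preserve that bias.

I would try neither option first. Incomplete recovery alone can look like about 95% ETH depletion. Bursicon will be as blind to it as CCAP, because a useful control must be confined to the same regions as ETH. Instead, verify both bars before extraction, and compare only intact organs. Test release separately in finely staged hemolymph, where ETH should peak near 2 nM just before emergence is complete.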